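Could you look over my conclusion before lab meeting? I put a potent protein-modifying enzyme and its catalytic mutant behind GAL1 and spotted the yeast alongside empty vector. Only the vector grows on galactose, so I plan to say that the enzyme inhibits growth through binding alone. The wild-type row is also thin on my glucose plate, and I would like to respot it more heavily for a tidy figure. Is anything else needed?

Please keep the inoculum equal, because that thin row may be your answer. GAL1 is slightly active on glucose, and a few enzyme molecules can process many targets. On galactose, expression climbs so far that a mutant with a trace of activity may also stop growth. Two blank rows therefore cannot establish a binding mechanism.

Start again with several fresh transformants, grown in selective glucose, since raffinose could favor suppressors. Set each culture to an OD600 of 1.0, dilute in fivefold steps, and place 4 µL spots on both selective media. After three to five days at 30°C, examine glucose first. If wild type consistently lags while the mutant keeps up with vector, report support for catalytic dependence.

Then blot for the mutant after a short induction and try disabling a second catalytic residue. Recovery on galactose with unchanged protein levels would point to leftover activity. That check matters because this explanation rests on limited observations, and an overproduced protein can do harm without catalyzing anything.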